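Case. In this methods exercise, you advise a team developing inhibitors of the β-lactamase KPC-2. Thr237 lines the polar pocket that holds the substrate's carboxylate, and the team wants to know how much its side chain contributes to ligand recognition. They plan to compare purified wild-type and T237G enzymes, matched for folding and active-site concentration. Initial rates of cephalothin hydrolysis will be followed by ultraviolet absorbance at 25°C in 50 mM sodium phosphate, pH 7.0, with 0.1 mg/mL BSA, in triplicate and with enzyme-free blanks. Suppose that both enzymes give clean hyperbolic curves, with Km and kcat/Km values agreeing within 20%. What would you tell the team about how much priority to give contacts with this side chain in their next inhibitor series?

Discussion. The tempting reading is that removing the side chain changed nothing, so it contributes little. Let's see whether an important side chain could give us the same curves. Misfolding or unequal active enzyme can't be hiding a difference, since both were matched, and the blanks cover spontaneous hydrolysis. Km mixes binding with acylation and deacylation, but kcat/Km agrees too, so a change in deacylation isn't a good explanation. Glycine might let water or backbone movement replace the lost contact, though that would still mean the side chain offers this substrate little net benefit.

What else could be sitting in that pocket, though? It is built to hold an anion, and we are supplying 50 mM phosphate, vastly more than the substrate. From what I know of class A β-lactamases, this region readily accommodates anions such as sulfate and phosphate. If phosphate competes, the measured Km is multiplied by one plus the phosphate concentration divided by its inhibition constant, and kcat/Km is divided by the same factor.

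Now suppose Thr237 helps hold both phosphate and the substrate's carboxylate. Removing it weakens substrate recognition but also relieves the competition. A fivefold loss for cephalothin could nearly vanish against a similar loss for phosphate, provided phosphate occupies the wild-type pocket most of the time. Both curves would stay perfectly hyperbolic, and triplicates in one buffer would simply reproduce the cancellation. I don't know that phosphate binds tightly enough here, but it is a credible risk, and nothing in the design tests it.

We can find out cheaply by measuring both enzymes across a phosphate series from zero to 50 mM, holding pH and ionic strength constant. I'd use a dilute background buffer such as imidazole, because sulfonate buffers might occupy the same pocket. If the mutant falls behind as phosphate is removed, the contact is worth pursuing. If they still agree, it matters little for cephalothin, which is reasonable grounds for ranking it lower.

So I'd tell the team not to downgrade Thr237 contacts yet, and to let that phosphate titration set the priority.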